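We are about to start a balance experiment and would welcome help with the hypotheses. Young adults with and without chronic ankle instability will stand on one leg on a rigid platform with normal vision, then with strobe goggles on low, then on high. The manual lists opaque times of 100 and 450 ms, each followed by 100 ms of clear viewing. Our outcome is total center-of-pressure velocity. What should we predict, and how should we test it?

Sway in this design is a response to two things that the goggles change together. The blocked share is opaque / (opaque + clear), and the flicker rate is 1000 / (opaque + clear) for times in milliseconds. Switching from low to high takes you from 50% to 82% blocked, but also from 5 Hz to 1.8 Hz. A stepwise rise in sway is therefore a poor prediction.

Rename the settings fast and slow, and model them as categories. Predict that healthy participants' velocity will rise by roughly half at both. For ankle instability, predict an equal or smaller rise at slow, with the groups furthest apart at fast. That second prediction is tentative, and practice could produce the same pattern, so replace your fixed sequence with a counterbalanced one.

Convert velocities to 100 × (goggles − normal vision) / normal vision, and run a two-sided group-by-setting test before combining settings. Finally, review each group's raw values, order effects and retries before describing either setting as more difficult.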